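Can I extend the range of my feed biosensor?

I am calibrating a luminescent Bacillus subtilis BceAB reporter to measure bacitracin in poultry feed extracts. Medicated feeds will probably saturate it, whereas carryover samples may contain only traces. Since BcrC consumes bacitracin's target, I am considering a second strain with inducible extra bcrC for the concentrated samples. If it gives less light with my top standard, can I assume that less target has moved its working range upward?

No, because a curve can become shorter without moving sideways. Inducing extra bcrC in B. subtilis drops the top signal by over half, yet the dose needed for half-maximal output stays where it was. Growth is normal, and responses to drugs that bind lipid II weaken too. You would have a dimmer sensor with no demonstrated gain in range.

To change sensitivity through target turnover, delete bcrC. That brings the bacitracin midpoint down roughly a hundredfold, which may suit your trace samples. These effects have not been consistent between labs, so measure them in your own feed matrix.

Spike blank extract with bacitracin and, separately, mersacidin, making triplicate series that include zero. Test exponential cultures of parent and deletion, divide light by optical density, and fit each curve against log dose. Compare both midpoints and raw heights. A moved bacitracin midpoint with an unchanged mersacidin response supports a target effect.

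Dilute the medicated extracts into the parent's range, and adopt the deletion for carryover testing if its shift holds in extract.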